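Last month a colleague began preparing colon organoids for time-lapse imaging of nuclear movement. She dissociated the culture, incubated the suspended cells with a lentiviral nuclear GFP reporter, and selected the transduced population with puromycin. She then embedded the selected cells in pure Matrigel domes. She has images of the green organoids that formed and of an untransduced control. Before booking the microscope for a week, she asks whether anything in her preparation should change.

The cells met the vector in suspension, before there was any gel around them. That order of steps settles the question.

Matrigel becomes an obstacle when lentivirus is added to the medium above a gel that has already set, in which case hardly any organoids are transduced. An experiment requiring such late labeling benefits from embedding in a 1:1 mixture of Matrigel and 0.5 wt% alginate microgels, which lets the vector reach most organoids. Here nothing remains to be delivered. The reporter has integrated and passes to daughter cells as the organoids grow.

Changing the matrix would cost her several days of preparation with no labeling benefit. Suspension transduction followed by selection is also the appropriate route for tracking nuclei, where she wants as many cells as possible marked within each organoid.

She should keep her pure Matrigel domes and proceed. The usual checks are enough: set the background with the untransduced control, compare GFP with a nuclear counterstain in a spare well, and confirm that the illumination schedule permits normal growth.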